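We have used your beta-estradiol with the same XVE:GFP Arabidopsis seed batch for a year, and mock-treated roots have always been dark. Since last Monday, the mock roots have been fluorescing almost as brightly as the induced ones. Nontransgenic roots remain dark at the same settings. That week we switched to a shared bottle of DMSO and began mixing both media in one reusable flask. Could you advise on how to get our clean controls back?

Your mock medium is most likely picking up estradiol from the reusable flask or the shared DMSO. XVE responds to low nanomolar concentrations, so even slight carryover from a micromolar treatment can give bright roots. Dark nontransgenic roots argue against autofluorescence, and a year of clean controls makes the seed an unlikely cause.

I'd suspect the flask first, because estradiol is poorly soluble in water and can survive rinsing and autoclaving. The DMSO is a close second, since one used pipette tip could contaminate it. Make your next mock medium with unopened DMSO in a new disposable vessel, and pour and close those plates before handling estradiol. Discard mock plates and solvent aliquots prepared since the change.

To identify the source in the same run, prepare four small batches: fresh DMSO in a new vessel, shared DMSO in a new vessel, fresh DMSO in the suspect flask, and a new vessel with no DMSO. Include your usual induced control and match the solvent concentration wherever it is used, ideally at 0.1% or less. Transfer about ten seedlings grown on clean, plain medium to each and image after 24 hours at your usual settings. Check that they are dark beforehand, as existing GFP can persist for days.

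Fluorescence with only the shared DMSO or only the old flask identifies the culprit, and both may be positive. If every batch glows, remake the base medium with fresh water and components, and use clean forceps and glassware that has avoided the communal wash. If that also fails, sow a reserve tube of seed to check for a mix-up.

From then on, keep labelled estradiol-only glassware, aliquot your own DMSO, use filter tips, and always move mock seedlings first. Your estradiol is still inducing, so there is no reason to replace it. Repeat the comparisons made since last Monday, and warn the other users if the shared bottle tests positive.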